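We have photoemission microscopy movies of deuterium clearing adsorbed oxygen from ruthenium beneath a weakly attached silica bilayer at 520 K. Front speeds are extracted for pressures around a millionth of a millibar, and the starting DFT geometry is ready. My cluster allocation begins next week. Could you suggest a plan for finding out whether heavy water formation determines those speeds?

Budget for two pathways, because the film's unknown lateral registry can alter a water-forming barrier by approximately 0.7 eV. Freezing the film hides that uncertainty and stops it from rising over adsorbates. Release all silica coordinates in one pathway, and release only z in the other, retaining the starting x and y.

Add deuterium entry and water escape through both layers, then model the kinetics separately. Vary each forward and reverse pair by a common factor. At your pressures, entry may govern both models. Report any remaining disagreement as a range.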